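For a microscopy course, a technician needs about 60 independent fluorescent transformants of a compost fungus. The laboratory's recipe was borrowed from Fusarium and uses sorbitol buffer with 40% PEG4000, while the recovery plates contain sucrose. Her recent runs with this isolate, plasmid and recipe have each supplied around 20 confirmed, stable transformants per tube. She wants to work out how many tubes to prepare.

Start from what must happen for a colony to count. Of N protoplasts, a fraction u survives treatment and takes up DNA, a fraction r of those regenerates, and a fraction s of those stably expresses the construct. The expected yield per tube is therefore

T = N × u × r × s.

A regeneration assay informs only r. The buffer sugar and PEG level can leave the product near zero even when regeneration is excellent. That is why an untried or failing isolate calls for crossing mannitol, sorbitol and sucrose with several PEG levels and choosing by T.

Here, however, T has already been measured with the same isolate, plasmid and solutions. A steady yield of around 20 shows that no step is failing, wherever the recipe came from. She can keep sorbitol without screening.

Yields add across tubes, so a target of M transformants requires

n = M / T = 60 / 20 = 3 tubes.

Three reach the target only on average, so she should run four or five, include a control without DNA, and verify the colonies as usual.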